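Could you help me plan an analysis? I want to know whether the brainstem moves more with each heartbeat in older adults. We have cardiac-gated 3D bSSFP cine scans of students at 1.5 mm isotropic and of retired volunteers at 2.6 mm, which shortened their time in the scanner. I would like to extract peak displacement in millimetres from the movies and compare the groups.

Your first job is to rescan the older group at 1.5 mm. The movies can be analysed with phase-based optical flow, but voxels beyond about 1.8 mm can inflate its estimates, so your protocol could create an apparent age effect.

The method infers movement from intensity changes, effectively dividing the change in local image phase by its spatial gradient. Blurring therefore need not lower the answer, and fluctuating brightness in voxels shared by brainstem and cerebrospinal fluid may pass for motion. Matching matrix size and smoothing in millimetres does not reliably remove the bias.

That mechanism is untested, and the evidence is too limited to supply a correction factor. If you cannot recall everyone, scan a few people twice at each resolution. Pool the data only if the resolution difference is small against scan-rescan variability.

Once acquisitions match, pad them to one matrix, start with a Gaussian window of σ = 6 mm, and use identical final settings for both groups. Record heart rates too, since they can alter amplitudes.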